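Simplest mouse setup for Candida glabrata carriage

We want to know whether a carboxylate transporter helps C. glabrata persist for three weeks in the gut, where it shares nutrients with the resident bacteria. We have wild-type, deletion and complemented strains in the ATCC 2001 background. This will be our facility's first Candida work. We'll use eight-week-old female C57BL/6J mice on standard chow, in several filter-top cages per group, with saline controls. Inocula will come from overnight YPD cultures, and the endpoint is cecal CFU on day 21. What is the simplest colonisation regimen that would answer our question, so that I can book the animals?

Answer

The usual recipe is a single oral gavage with antibiotics in the drinking water, because conventional adult mice tend to resist Candida colonisation. It gives high, steady counts by removing much of the bacterial community. For your gene, that is a serious cost. Those bacteria make most of the cecal acetate, propionate and butyrate, turn over lactate and compete for sugars. Depleting them could remove the transporter's substrate while freeing up better carbon sources, so the mutant might look normal even if the gene matters in an intact gut.

A short antibiotic pretreatment is a tempting compromise, but your three weeks would then span a community recovering differently in each cage. The YPD inoculum worries me much less, since yeast adjust their carbon metabolism within hours and all three strains start alike. Coprophagy will make cagemates resemble one another, but your several cages per group cover that, with strains housed separately and cage included in the analysis.

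What remains is whether ATCC 2001 will still be countable on day 21 in untreated mice. That depends on your animals' flora, and your facility has no previous results to go on. If wild type falls below detection, a full experiment would just compare three sets of zeros.

I would book only a wild-type pilot now, with six mice across three cages, standard chow and no antibiotics. Give one gavage of about 10^8 washed cells, plate feces on days 1, 3, 7 and 14, and plate cecal contents on day 21, using agar containing antibacterials. Book the full comparison on that same regimen once most mice finish far enough above the detection limit to reveal a tenfold deficit. If they clear earlier, the fecal counts will show what shorter window you can study. I am quite sure that keeping the bacteria suits your question, but early clearance is a substantial risk, and six mice is a cheap way to find out.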